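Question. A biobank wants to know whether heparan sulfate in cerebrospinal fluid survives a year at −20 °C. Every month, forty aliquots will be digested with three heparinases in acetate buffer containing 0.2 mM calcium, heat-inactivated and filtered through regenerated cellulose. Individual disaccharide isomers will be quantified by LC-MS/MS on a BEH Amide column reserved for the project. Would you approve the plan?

Model answer. The design assumes that the measuring system stays constant while repeatedly receiving spent reaction mixture. Ingredients that have finished their work remain chemically active, however, and may alter the apparatus.

Here calcium passes into every filtrate. It is the likely, though unconfirmed, reason that BEH Amide reportedly soon loses resolving power with such samples. Isomer overlap could raise later readings and conceal real storage losses, so unsuitable storage might be declared safe.

I would approve it once EDTA is included as column protection, which heat inactivation does not provide. Add it to 2.5 mM final, only after digestion because the enzymes use calcium, and then heat at 95 °C for 10 minutes. Do so from the first time point, including calibrators and blanks, and verify isomer resolution each month.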